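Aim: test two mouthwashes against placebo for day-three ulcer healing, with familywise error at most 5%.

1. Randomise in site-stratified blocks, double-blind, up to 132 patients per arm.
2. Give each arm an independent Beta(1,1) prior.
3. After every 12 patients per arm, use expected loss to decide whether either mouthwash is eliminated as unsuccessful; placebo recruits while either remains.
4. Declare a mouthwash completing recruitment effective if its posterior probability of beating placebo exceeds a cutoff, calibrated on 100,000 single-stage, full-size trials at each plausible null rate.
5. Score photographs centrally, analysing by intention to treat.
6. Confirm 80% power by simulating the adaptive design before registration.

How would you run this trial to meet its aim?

The apparent weak point is that the cutoff is calibrated on single-stage trials, while the real trial is examined up to eleven times. Repeated looks inflate false positives when they offer extra chances to declare success. Here they can only eliminate a mouthwash, and success still requires full recruitment and passing the final cutoff. For any complete set of potential patient outcomes, a mouthwash that wins in the adaptive trial would also have won in the single-stage trial. Elimination can therefore remove false positives but cannot add them.

That argument would fail if dropping one arm changed the other's final comparison. However, the maximum stays at 132 per arm, placebo continues alongside any survivor, and independent priors prevent borrowing between arms. Each completed comparison thus uses concurrent controls and the sample size that was calibrated.

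Multiplicity is handled by calibrating to the stated familywise target, meaning the chance that either mouthwash falsely wins against the shared placebo, with the cutoff holding across the plausible null rates. If one mouthwash truly works, only the other can be a false positive, and its comparison is unaffected. With 100,000 simulations, the standard error near 5% is roughly 0.07 percentage points, which is practically negligible.

The real cost of early elimination is losing a useful mouthwash after an unlucky first dozen patients. Single-stage simulations would miss this, but power is being checked under the adaptive design itself. A day-three endpoint also leaves little backlog of outcomes at each look, and central scoring limits differences in judgement between sites.

The trial should go ahead as planned, with registration following the stated power check. There is strong reason to expect familywise error to stay within 5% over the calibrated null rates, probably with some conservatism, because the guarantee follows from the stopping structure itself.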